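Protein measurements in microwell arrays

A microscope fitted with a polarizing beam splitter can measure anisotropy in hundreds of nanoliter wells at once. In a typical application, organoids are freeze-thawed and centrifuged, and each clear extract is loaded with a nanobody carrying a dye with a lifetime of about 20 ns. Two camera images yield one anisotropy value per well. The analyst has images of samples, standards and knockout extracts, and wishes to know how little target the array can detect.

Each well's value reflects how far the probe rotates before emitting. In the Perrin equation, r = r0/(1 + τ/θ), r0 is the limiting anisotropy, τ the lifetime and θ the rotational correlation time. Anything that lengthens θ looks like binding. Dissolved DNA and RNA remain after centrifugation and can do this, making them the first suspects when knockout wells read high. Realigning the microscope cannot remove their effect, and subtracting it cannot restore the lost range.

Prepare all extracts with 5 mM MgCl2 and no EDTA. Add a Benzonase-type nuclease, incubate for 90 minutes at 37 °C, and spin at 20,000 × g for 20 minutes at 4 °C. Image an irrelevant labeled nanobody in buffer, digested extract and extract incubated without enzyme. This comparison measures the benefit, although it does not prove the suspected viscosity mechanism. Increase digestion until background plateaus, and confirm by immunoblot that the target remains intact and soluble.

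Then check any remaining offset for optical background and nonspecific binding. Finally, divide 3.3 times the standard deviation of digested blanks by the calibration slope in digested knockout extract to obtain the detection limit.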